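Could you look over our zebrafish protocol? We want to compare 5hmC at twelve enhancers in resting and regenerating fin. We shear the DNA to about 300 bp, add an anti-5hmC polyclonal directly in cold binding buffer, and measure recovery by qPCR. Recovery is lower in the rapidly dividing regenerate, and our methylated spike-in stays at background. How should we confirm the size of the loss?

First repeat the immunoprecipitation on fully denatured DNA. Heat both samples at 95°C for ten minutes, chill them on ice, and process each alongside an IgG control. Base your comparison on those recoveries, accepting that they cannot tell you how the strands were paired.

Your present fragments are duplexes, and replication places unmodified C opposite existing hmC. Some antibody may be nearly blind to that hmC/C pairing, even in excess, although it captures hmC/mC and hmC/hmC. Dividing tissue could therefore appear to lose more hmC than it really does. Your spike-in would look fine throughout, because such an antibody also binds mC/mC poorly.

This has been described for just one polyclonal on short probes, so check yours before interpreting the earlier data. Titrate it in native gel shifts against matched single-CpG duplexes carrying C/C, mC/mC, hmC/C, hmC/mC and hmC/hmC, annealed with surplus unlabelled strand. Include single-stranded hmC DNA as a positive control. If shifted/(shifted + free) is higher for hmC/mC than for hmC/C, with negligible mC/mC binding, your native recoveries may reflect pairing as well as abundance.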